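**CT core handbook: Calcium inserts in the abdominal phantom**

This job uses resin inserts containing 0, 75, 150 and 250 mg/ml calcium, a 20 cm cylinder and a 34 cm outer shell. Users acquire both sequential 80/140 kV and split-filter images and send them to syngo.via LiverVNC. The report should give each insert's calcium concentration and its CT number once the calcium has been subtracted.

1. Image all inserts with and without the shell in both modes. Plot low-energy against high-energy HU to obtain four slopes. Adding the shell may raise the sequential slope yet lower the split-filter slope, so never guess the direction.
2. Enter the slope for the matching size and mode as the ratio. A mismatch can cost tens of HU sequentially and a couple of hundred with the split filter.
3. **Untick the iodine beam-hardening correction.** It makes an iodine-sized adjustment to a slope that already accounts for size. With the shell fitted, it leaves sequential inserts bright and about 20% underestimated, while split-filter inserts can saturate high or low.
4. Select fat and resin as bases so that the model matches the background.
5. Fit enhancement against known concentration for each configuration, because the conversion also varies.
6. Judge subtraction against the 0 mg/ml insert, since resin has its own attenuation. Increasingly positive residuals call for a smaller ratio, and increasingly negative ones for a larger ratio. More dose will not fix either.
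7. Repeat after scanner or software changes, because this behaviour is documented for only one setup.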